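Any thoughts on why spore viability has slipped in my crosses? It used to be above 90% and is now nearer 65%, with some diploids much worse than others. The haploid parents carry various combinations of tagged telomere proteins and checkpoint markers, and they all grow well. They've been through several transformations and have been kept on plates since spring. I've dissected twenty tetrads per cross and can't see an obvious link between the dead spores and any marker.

I'd suspect that some parents have acquired a chromosome rearrangement or aneuploidy during transformation or months on plates. Both can leave haploids growing well.

Check your existing tetrads first. Mostly four, two or zero survivors suggests a translocation or meiosis I nondisjunction, while never more than two suggests a recessive lethal. Also check whether the worst diploids are homozygous for a tag or checkpoint mutation, since rad17, rad24 and mec1 defects kill spores regardless of which markers they inherit.

Cross each suspect parent and its earliest frozen stock to a fresh wild type, and dissect about 40 tetrads alongside a wild-type cross to control for digestion and media. Replace or backcross any bad parent. If all outcross well, suspect the genotype combination and cover it with a wild-type plasmid.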